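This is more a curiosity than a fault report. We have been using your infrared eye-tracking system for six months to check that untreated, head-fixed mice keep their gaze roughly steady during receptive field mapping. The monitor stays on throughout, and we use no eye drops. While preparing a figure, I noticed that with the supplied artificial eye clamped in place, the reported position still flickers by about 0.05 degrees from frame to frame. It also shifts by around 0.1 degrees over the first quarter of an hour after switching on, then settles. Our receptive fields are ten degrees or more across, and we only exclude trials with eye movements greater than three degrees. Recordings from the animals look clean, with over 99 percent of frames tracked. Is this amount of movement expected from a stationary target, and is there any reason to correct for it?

Yes, that much movement is expected from a stationary target, and there is no reason to correct for it. The 0.05 degree flicker is ordinary measurement noise, as small fluctuations in pixel brightness nudge the estimated centers of the pupil and corneal reflection. The 0.1 degree shift that settles is typical of the camera, illuminator and mount warming up.

Both are far too small to affect your results. The flicker is one sixtieth of your three degree exclusion threshold, and the drift is one thirtieth of it and at most one percent of a receptive field's width. With clean traces and over 99 percent of frames tracked, your existing data need no filtering or reanalysis.

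If it is convenient, switch the system on 15 to 20 minutes before calibrating, so that it settles while you set up the mouse. It is also worth keeping the artificial eye recording as a baseline for comparison if you ever move the camera or change the illumination.

For the figure, show the traces as they are. You could give the jitter in the methods, stating whether it is a standard deviation or a peak to peak value, and noting that it was measured with an artificial eye, since a real eye is usually somewhat noisier.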